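A hasty reader might take a yeast mutant's high repair score for efficient DNA repair. But the score divides by colonies from a control plasmid, and that plasmid can fail in Pif1 helicase mutants, probably because it carries telomere repeats.

Likewise, a cell line can seem unusually open to viral entry merely because it resists the control particles used for normalisation, probably by blocking their particular route. Both numbers mislead because the control has a sensitivity of its own.

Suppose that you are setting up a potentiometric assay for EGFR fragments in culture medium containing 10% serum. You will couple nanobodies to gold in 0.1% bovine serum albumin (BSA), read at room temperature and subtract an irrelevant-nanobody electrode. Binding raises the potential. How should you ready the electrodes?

This correction also trusts a control to be inert, so any private response will distort it. Medium is to this electrode what the mutant is to the plasmid. Its proteins can raise the control's potential despite BSA, even if they rinse off, so subtraction would hide target. The mechanism is unknown and buffer blanks miss it. Here we treat the control instead of replacing it.

1. Store all sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS.
2. Rinse with PBS and incubate for 15 minutes in blank sample buffer.
3. Rinse and record baselines in 0.001× PBS.
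4. Verify on spares that target-free medium and all standards leave controls within blank variability, and that target binding survives.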